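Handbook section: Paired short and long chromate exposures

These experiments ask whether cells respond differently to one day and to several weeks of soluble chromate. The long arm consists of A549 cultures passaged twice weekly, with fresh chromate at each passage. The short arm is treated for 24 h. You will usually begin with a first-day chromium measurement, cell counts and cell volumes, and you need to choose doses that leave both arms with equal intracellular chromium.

The only measurement in hand comes from cells that have never been passaged in chromate. Because chromium is trapped as Cr(III), it seems reasonable to project upward, and constant uptake with daily doubling predicts twice the 24 h value. Passaged A549 cells can instead settle near one third of that value, despite redosing and reduced growth. The projection can therefore be about sixfold too high.

1. Pilot the long arm for two weeks, measuring weekly to confirm a plateau. This step matters most, because it supplies the target.
2. Fix harvest density, medium volume and time since dosing, since each may affect the reading.
3. Divide the chromium amount by the product of cell number and mean cell volume. Subtract untreated background so that you compare only added chromium.
4. Position the calibration for a chronic burden of roughly 60–100 times the medium concentration, against about 260 times at 24 h. For chronic 1 µM, centre standards on the digest equivalent of 90 µM and span 20–400 µM to cover both arms.
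5. Estimate the matching dose as acute test dose × chronic burden / acute test burden, since uptake is roughly proportional to dose. Expect about 0.35 µM to match chronic 1 µM.
6. Test 0.1, 0.2, 0.35, 0.5 and 1 µM at the long arm's harvest density, then interpolate. Proportionality is unconfirmed for acute doses below 1 µM, and matching density may shrink the gap.
7. Verify the match in sister cultures at the final harvest. Also sample one day after a feed and just before the next to catch peaks, and assay spent medium to detect depletion.

The ratios rest on limited evidence, and their cause is unresolved. Use them only to position the pilot, and do not assume they apply to other lines, nondividing cells, particulate chromates, other metals or other feeding schedules.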